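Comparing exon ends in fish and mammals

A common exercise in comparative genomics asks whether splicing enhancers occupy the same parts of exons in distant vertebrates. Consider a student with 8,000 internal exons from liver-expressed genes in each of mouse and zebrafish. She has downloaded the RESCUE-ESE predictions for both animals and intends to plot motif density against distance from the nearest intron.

A species' own list is not automatically the right one. Zebrafish exon boundaries closely resemble mammalian boundaries, yet the mostly C-rich, A-poor zebrafish hexamers favour amino acids avoided there, and will probably understate or invert enrichment.

Two checks therefore precede scanning. Compare each list's base composition with coding sequence and verified enhancers. Then regress each amino acid's frequency on distance from the boundary, and rank-correlate the slopes with codon overrepresentation in the list, expecting a negative value. If one list fails although the species' slopes agree, scan both with a common set that passes.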